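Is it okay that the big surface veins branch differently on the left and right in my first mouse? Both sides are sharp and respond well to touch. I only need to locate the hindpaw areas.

Yes, that's normal. Surface veins vary between hemispheres and between mice, and with sharp images and good responses on both sides, you're ready to map.

Let the evoked response define each hindpaw area, and use the veins as landmarks for finding it again.

- Expect the area roughly 0.5 to 1 mm behind bregma and 1.5 to 2 mm lateral, opposite the stimulated paw.
- Take a vessel image under green light, then map without moving the mouse or camera sideways.
- Average about 20 to 40 trials per paw, using a gentle one second vibration. Leave 10 to 20 seconds between trials for intrinsic signals, or 5 to 10 for calcium imaging.
- Mark the center of the earliest compact response on the vessel image, since later signals can spread along draining veins and pull your estimate off target.

For a quick check, average odd and even trials separately and see that they give the same spot. You can also stimulate the forepaw, which should respond farther forward and more laterally. Save a separate overlay for each hemisphere with left and right clearly labeled, because camera images are easily mirrored.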